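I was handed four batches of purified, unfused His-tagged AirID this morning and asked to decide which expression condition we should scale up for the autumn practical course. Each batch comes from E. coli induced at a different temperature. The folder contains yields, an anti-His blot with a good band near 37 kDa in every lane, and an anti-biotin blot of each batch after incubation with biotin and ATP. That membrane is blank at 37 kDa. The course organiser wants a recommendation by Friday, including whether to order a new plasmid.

To choose a condition I need to know which batches are active, and nothing in this folder tells me. BioID or TurboID would label itself, but unfused AirID gives no detectable band even when it works. Four good batches and four dead ones would look alike, so I have no grounds for replacing the plasmid.

What I need is another protein for it to label. AviTagged maltose-binding protein, at about 45 kDa, will run clear of the enzyme. I will incubate it with equal amounts of each batch, plus biotin and ATP, and read the anti-biotin signal at 45 kDa. A tube without enzyme will reveal any biotin the substrate already carries. Taking several time points should stop me comparing reactions that have all finished.

Then I can recommend the condition that yields the most active enzyme. If every batch fails, I will check the biotin and ATP before blaming the protein. This only establishes catalysis, so if the students are to do proximity labelling, I must also try a bait fusion on a known partner.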